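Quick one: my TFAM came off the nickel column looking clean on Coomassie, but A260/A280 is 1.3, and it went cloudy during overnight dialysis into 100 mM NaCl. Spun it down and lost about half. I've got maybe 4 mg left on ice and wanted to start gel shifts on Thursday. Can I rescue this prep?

Yes, probably, and 4 mg is plenty for gel shifts. A ratio of 1.3 means bound nucleic acid, since clean protein reads about 0.6. Those complexes most likely came out of solution as the salt dropped. Nucleic acid also inflates A280, so recheck your amount by Bradford.

Today, bring the supernatant to 1 M NaCl and, if the tag is still on, rebind it to nickel. Dilute or exchange out any EDTA or DTT beyond your resin's tolerance first. Wash with 20 column volumes of 1 M NaCl buffer containing 20 mM imidazole, then elute in 500 mM NaCl with 250 to 300 mM imidazole.

Next, dilute to about 250 mM NaCl just before loading onto heparin, and run a gradient to 1.2 M. Pool the fractions with ratios of about 0.7 or below. If the tag is gone, go straight to heparin. If the ratio stays high, treat with Benzonase and 2 mM MgCl2 in about 150 to 200 mM salt, then repeat the column. Check afterward that the protein doesn't degrade your probe in the presence of magnesium.

Store it in 20 mM HEPES pH 7.5, 300 mM NaCl, 10% glycerol and 1 mM DTT, using a desalting column to skip another dialysis. Flash freeze small aliquots. If clean protein still clouds, raise the salt to 500 mM and keep it near 1 mg/mL. You will dilute it so far for binding that the storage salt hardly matters. I wouldn't bother with the pellet.

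On Thursday, spin a thawed aliquot, remeasure the concentration and titrate roughly 1 to 500 nM, with 0.1 mg/mL BSA in the dilution buffer to limit losses to plastic.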